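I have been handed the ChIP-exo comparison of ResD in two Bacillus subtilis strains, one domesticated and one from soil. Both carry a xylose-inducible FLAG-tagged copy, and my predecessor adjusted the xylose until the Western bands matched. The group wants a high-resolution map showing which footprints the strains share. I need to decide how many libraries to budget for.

Exonuclease trimming sharpens footprints, but it cannot reveal an unoccupied site. Despite those matched bands, the phosphorylated fraction could differ about fivefold. That could hide sites in either strain, since low phosphorylation sometimes weakens promoter binding while adding peaks elsewhere.

I will therefore budget for both strains at two xylose doses, one giving clean peaks and one about fourfold higher, with replicates and untagged and uninduced controls. A Western must confirm that protein rises. For each condition, I will run cold, unboiled extract on Phos-tag gels beside a heated control and calculate shifted/(shifted + unshifted) signal.

Using identical thresholds, I will call a footprint shared if it passes in each strain at either dose, and also report the doses separately. Footprint totals will not tell me activity. I need to compare enrichment site by site against measured phosphorylation, keeping promoter and non-promoter sites apart.

Support for this design is thin and results vary among labs. Before trusting any strain-specific footprint, I will check which sites change when the more phosphorylated strain lacks its kinase.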